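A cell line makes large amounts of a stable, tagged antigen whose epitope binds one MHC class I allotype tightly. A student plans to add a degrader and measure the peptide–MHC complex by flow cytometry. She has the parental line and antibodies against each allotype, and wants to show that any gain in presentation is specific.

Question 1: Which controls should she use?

Use a non-presenting allotype and antigen-free cells, each with degrader and vehicle, and allow the presenting allotype's total to rise. Requiring that total to stay flat assumes that new peptides merely replace old ones. Yet class I export and stability depend on peptide, so a burst of strong binders can add surface molecules when supply is limiting.

Question 2: Suppose that total rises only in treated, antigen-expressing cells, while the other allotype stays flat. What can she conclude?

The pattern supports increased peptide supply. General upregulation should also affect the other allotype, and an antigen-independent drug effect should appear in parental cells. Peptide limitation remains an inference from limited evidence, so she must measure the rise in her own system.

Question 3: How should she quantify presentation?

She should subtract the fluorescence of stained antigen-free cells from the complex signal, then calculate the degrader-dependent percentage as 100 × (1 − untreated/treated). Totals are reported separately, because dividing by the presenting allotype would reduce the apparent induction by that allotype's fold increase.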